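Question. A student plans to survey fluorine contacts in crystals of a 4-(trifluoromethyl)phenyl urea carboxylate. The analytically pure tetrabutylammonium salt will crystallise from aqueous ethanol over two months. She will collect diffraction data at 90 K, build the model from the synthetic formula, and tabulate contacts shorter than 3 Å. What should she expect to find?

Model answer. Thermal motion might blur the fluorines, but collection at 90 K should largely suppress it. More important is the long interval in solution after purity is established. Ingredients left together can go on reacting, so that products displace the original. Unphosphorylated troponin left overnight in heart muscle with ATP, for example, probably gains phosphate from the tissue's enzymes.

Here the salt has two months with water. Any loss of fluorine would leave her tabulating contacts to absent atoms, perhaps mistaking hydrogen bonds for remarkably short fluorine contacts.

She may find no fluorine at all, since limited evidence shows that such a salt's CF₃ can become COOH under these conditions. Before modelling disorder, she should omit the terminal atoms and look for two peaks around a planar carbon. She should also examine the liquor and washed crystals by mass spectrometry for a species 23.998 Da lighter, and list fluorine contacts only if CF₃ is confirmed.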